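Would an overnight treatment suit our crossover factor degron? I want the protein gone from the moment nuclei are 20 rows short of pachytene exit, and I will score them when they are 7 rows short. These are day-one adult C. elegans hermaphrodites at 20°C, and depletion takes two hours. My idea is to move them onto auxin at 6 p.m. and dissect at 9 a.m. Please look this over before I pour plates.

Start at noon instead. Your schedule allows an hour per row, but nuclei decelerate through pachytene, and this stretch takes about half again as long.

Divide each segment by its own speed. Rows 20 to 12 pass at about 0.79 rows per hour, requiring ten hours. Rows 12 to 7 pass at 0.57, requiring nine. Adding your depletion time gives 21 hours. An evening start would leave protein present until roughly row 15.

These speeds are approximate, so confirm them on auxin by tracking photoconverted Dendra2-H2B nuclei, or include 18-hour and 24-hour exposures.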